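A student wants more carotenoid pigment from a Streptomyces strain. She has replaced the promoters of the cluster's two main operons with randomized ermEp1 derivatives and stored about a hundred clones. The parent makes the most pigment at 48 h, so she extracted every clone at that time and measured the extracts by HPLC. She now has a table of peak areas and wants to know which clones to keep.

**1. How do these numbers arise, and what do they miss?**

Each peak area reflects when a clone began producing and how quickly pigment accumulated until harvest. Although called constitutive, ermEp1 derivatives can move onset from about 12 h to about 24 h and prolong production by days. At 48 h, she may be comparing a finished parent with clones that have most of their production ahead of them. Evidence for this delay is narrow, and late transcription is an unproven explanation, so she must check her own strains.

**2. How should she compare the clones?**

She should first rescreen the library at about 90 h, in a host that tolerates the product, expecting many nonproducers. The step that matters most comes next. She should grow the parent and promising clones in triplicate and sample every 12 h for at least 96 h, with extra points between 12 and 30 h. Each sample needs a dry biomass measurement and a value for every carotenoid variant. Onset is reported as the interval between the last negative and first positive samples. Any culture still gaining pigment should run until it levels off. She can then rank the strains, each at its own best harvest time.

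**3. Should she simply favor the strongest promoters?**

No, because timing, strength and balance between operons are separate properties. She should fuse each native and synthetic promoter to a reporter and assay it in the production host and medium, on the pigment sampling schedule:

Specific activity = (sample activity − promoterless activity) / dry biomass.

RNA measurements will confirm expression within the cluster. Two strong promoters can change the product mixture while lowering the total, so one strong promoter paired with one of roughly native strength may do better. She should choose by measured pigment and include single replacements as controls to see whether the gain requires both changes.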